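Mannitol works where equally concentrated sorbitol nearly fails. That is the position when getting DNA into wall-free cells of Ilyonectria fungi, and nobody knows why, since the sugar is only meant to stop them bursting. My note to self: anything supplied in bulk may have a say in the process itself.

Now for my own job.

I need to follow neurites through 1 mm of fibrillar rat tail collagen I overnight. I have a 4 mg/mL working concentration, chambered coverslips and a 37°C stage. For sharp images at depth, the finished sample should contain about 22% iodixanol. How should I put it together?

That is over fifty times more additive than collagen by weight, enough for slight interactions to count. Iodixanol is my supporting sugar, and fibril formation the step it could spoil. I could end up with neurons and no scaffold.

The fungi can't tell me that, but bovine collagen is known to stay liquid with just 3% iodixanol, recovering once it is removed. For rat tail I can only suspect the same. Rather than screen substitutes, I can delay the addition. I'll set the gel without iodixanol for 30–60 minutes at 37°C, then soak it in isotonic iodixanol medium, with three changes about an hour apart. Soaking is unproven too, so first I'll tilt-test untreated, soaked and premixed cell-free samples, and proceed if the soaked one lasts overnight.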